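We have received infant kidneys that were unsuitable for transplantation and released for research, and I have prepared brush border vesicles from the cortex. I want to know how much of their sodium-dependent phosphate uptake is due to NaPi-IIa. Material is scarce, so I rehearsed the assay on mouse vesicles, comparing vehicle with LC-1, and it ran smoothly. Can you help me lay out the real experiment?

The switch from mouse to human tissue changes what LC-1 measures. It inhibits NaPi-IIb and NaPi-IIc as well as NaPi-IIa, and your rehearsal could not reveal that because mice have so little renal NaPi-IIb/c activity. In human vesicles, expect it to exaggerate NaPi-IIa by about 20–40 percentage points. That range rests on few donors, so measure the gap in each of yours.

Reserve material for a third treatment, the selective NaPi-IIa inhibitor BAY-767. Titrate each drug between 1 nM and its 100 µM solubility ceiling, checking that inhibition levels off. Then assay all three treatments in triplicate in NaCl and KCl, using 1% DMSO and ten-second incubations at 25°C and pH 7.4.

Remove each treatment's KCl background to obtain V (vehicle), S (BAY-767) and P (LC-1). Your answer is 100 × (V − S)/V. Report 100 × (S − P)/V as combined NaPi-IIb/c and 100 × P/V as transport outside the SLC34 family. Save a little sample to confirm that both drugs spare sodium-dependent leucine uptake.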